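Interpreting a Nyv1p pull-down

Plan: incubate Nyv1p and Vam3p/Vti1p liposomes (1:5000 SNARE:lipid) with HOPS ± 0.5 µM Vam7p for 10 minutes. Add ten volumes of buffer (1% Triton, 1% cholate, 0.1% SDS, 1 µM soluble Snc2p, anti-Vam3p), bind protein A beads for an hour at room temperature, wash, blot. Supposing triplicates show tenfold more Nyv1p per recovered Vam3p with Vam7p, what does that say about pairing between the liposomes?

I first ask whether complexes formed after lysis would cancel in this comparison. They wouldn't, because assembly in detergent also needs Vam7p, which only one sample contains. The protection has to come from the buffer. Assuming roughly 1 mM lipid, Nyv1p is at most 200 nM, falling below 20 nM on dilution, while Vam7p falls to about 45 nM. Membrane confinement disappears, and Snc2p, which competes for the same R-SNARE position, is in roughly fiftyfold excess. Late-assembling complexes should therefore mostly take Snc2p, making a tenfold artefact unlikely. Adding Vam7p only at lysis would measure that residue.

I also wonder whether the samples differ in fusion. Any liposomes that fuse with Vam7p would carry cis complexes, which precipitate just like trans complexes. That could be an appreciable share after ten minutes, but the partners began on separate membranes, so fusion itself would require pairing between them.

I'd read the result as showing that Vam7p strongly promotes Nyv1p pairing with Vam3p between liposomes in the presence of HOPS, before detergent is added. The tenfold figure describes complex accumulated per recovered Vam3p, without specifying how much still bridges unfused membranes.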